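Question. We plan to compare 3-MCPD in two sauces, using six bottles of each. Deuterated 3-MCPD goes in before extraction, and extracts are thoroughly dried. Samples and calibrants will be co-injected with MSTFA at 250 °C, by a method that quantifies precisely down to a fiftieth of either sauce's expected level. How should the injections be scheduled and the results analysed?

Model answer. Water would consume the reagent, but these extracts are dry.

The hot inlet suggests a reaction forced past its best, much as concentrated mineral solutions can spoil ordered enamel regrowth. MSTFA probably escapes a hot liner before reacting fully, and response can be better near 100 °C. Reports conflict, so anyone short of signal should check with a temperature scan.

To mislead, however, that loss must bias the calculated concentration or push peaks too low to measure. Here the deuterated analogue suffers the same fractional loss, and there is a fiftyfold margin at this very setting.

Keep 250 °C. Inject the twelve extracts in random order, bracketed by calibrants, and convert analyte-to-analogue ratios into concentrations. Treat each bottle as one replicate, averaging any repeat injections, and report the difference between sauces with its confidence interval.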